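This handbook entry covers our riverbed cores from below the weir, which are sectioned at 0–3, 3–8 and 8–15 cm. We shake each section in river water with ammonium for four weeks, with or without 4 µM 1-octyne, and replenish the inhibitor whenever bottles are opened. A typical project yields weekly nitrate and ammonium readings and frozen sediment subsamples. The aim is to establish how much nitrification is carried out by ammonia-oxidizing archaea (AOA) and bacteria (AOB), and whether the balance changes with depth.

1. **Treat the octyne-to-control ratio as a ceiling on the AOA share.** Without growth, and with AOA unaffected, it equals a + f(1 − a), where a is that share and f is the fraction of AOB activity remaining. Sediment AOB can sometimes keep half their activity or more, and uneven inhibition can imitate a depth trend.

2. **Include acetylene, no-ammonium bottles and ideally several octyne doses.** Evidence for escape rests on gene counts and modeling, and its cause is untested, so check every layer. Successful acetylene inhibition does not validate octyne.

3. **Count both groups' amoA genes before and after every treatment.** This is the decisive step. AOB growth with nitrate production under octyne signals escape, assuming growth requires ammonia oxidation. AOA growth that persists equally under acetylene is probably unrelated to nitrification.

4. **Derive rates from nitrate.** Sediment releases nitrogen, so ammonium loss understates them.

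5. **Where AOB escaped, estimate f for each layer.** Fit all its treatments together, giving each group r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. The terms are maximum cellular rate (vmax), cell density (B), ammonium (C), half-saturation (K), yield (Y) and decay (k). Summed rates give nitrate production. Allow one amoA copy per AOA cell and three per AOB cell. Set f to one without inhibitor and zero with acetylene, leaving it free for AOB under octyne. Include ammonium release, assimilation and nitrification-independent AOA growth as required.

6. **Constrain the fit, because data are sparse.** Use Bayesian fitting with literature priors, log-transform nitrate and gene counts, and upweight scarce measurements. Check for poor fits and parameters unchanged from their priors.

7. **Integrate the uninhibited rates to report shares.** Subtraction suffices where inhibition was validated. Label unchecked results "octyne-resistant nitrification," which may include AOB. Unless assayed separately, comammox may fall within the bacterial share, because standard primers miss them.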